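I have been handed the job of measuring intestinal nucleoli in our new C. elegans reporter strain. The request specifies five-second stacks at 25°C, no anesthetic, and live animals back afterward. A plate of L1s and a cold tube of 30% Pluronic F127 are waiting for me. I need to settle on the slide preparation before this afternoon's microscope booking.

Would gel be enough? With adults it would not, since they move roughly 120 µm per five seconds, or about 25 µm over 40 µm spacers. I would need 30 µm spacers, flattening them to about half their diameter, which they tolerate briefly, to reach 1–2 µm. But mine are L1s, and gel alone holds larvae. I will omit beads, gently flatten the cold gel with a coverslip, let it set, and image as usual. Since labs' experiences vary, I will first watch a quick time-lapse to confirm they stay put.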